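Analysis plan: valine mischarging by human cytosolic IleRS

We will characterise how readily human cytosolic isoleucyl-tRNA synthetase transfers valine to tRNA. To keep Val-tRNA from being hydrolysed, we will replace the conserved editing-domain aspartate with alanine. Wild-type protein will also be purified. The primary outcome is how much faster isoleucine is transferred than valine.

Both rates will come from the mutant. This substitution slows steady-state isoleucine charging three- to fourfold in the yeast cytosolic enzyme and a eukaryote-like bacterial one, and slows transfer in the latter. If human IleRS shares that transfer defect, a wild-type reference would exaggerate discrimination. Turnover cannot settle this, because other steps can limit it.

We will therefore mix excess, saturating enzyme carrying preformed adenylate with labelled tRNA, quench rapidly and fit single exponentials. Isoleucine runs with both proteins will set the sampling times. We will report k(Ile, mutant)/k(Val, mutant).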